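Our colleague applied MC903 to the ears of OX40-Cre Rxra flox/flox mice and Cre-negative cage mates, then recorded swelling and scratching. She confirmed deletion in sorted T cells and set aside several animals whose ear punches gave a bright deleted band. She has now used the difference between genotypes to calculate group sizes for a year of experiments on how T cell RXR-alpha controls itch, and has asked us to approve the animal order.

The calculation rests on an effect that may belong to skin. Because this driver recombines broadly in untreated epidermis and hair follicles, she has presumably removed Rxra from keratinocytes too. She should first run a pilot in irradiated, congenically marked, Cre-negative recipients, comparing Cre-positive flox/flox marrow against Cre-positive Rxra wild-type marrow. After eight to twelve weeks and a chimerism check, she can apply MC903 and recalculate from that effect and variance. The excluded mice may be fine, since ear punches contain recombined epidermis. Testing sorted B cells will settle whether they inherited a deletion.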